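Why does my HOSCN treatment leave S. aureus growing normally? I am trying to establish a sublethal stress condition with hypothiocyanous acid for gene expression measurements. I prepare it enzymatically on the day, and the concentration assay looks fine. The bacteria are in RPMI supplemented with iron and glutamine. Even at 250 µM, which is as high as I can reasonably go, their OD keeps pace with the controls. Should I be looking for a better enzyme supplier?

Try LB before buying anything. People often avoid it on the assumption that rich broth will neutralize the oxidant, but *S. aureus* can be more sensitive to HOSCN there. With strain COL, normal growth at 250 µM in supplemented RPMI is expected. In LB, that dose costs about two hours of growth, and roughly half as much costs about one hour, with the normal rate returning afterward.

Here is how I would proceed.

1. Prepare a new batch with lactoperoxidase and remove the enzyme by filtration. Assay it with 2-nitro-5-thiobenzoate in a 1 cm cuvette. The molar concentration is the fall in A412 multiplied by the dilution factor and divided by (2 × 14,150).
2. Test 250 µM from that batch in LB and RPMI side by side. This is the most informative step. If LB alone shows inhibition, the medium is the likely explanation. If neither does, investigate the preparation.
3. Assuming LB responds, bring three separate LB cultures to OD540 0.5 and divide each five ways. Always use this density, since the bacteria break down HOSCN.
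4. Dose once with 0, 95, 135, 175, or 250 µM, topping up with buffer so that all portions are diluted equally.
5. Take readings for about four hours, and pick a dose that keeps cells stalled beyond your sampling point. Around 175 µM is a reasonable choice for RNA at half an hour.
6. Compare colony counts at sampling with those before dosing. A drop reveals killing that later regrowth could conceal.
7. Check the HOSCN reductase transcript, *merA*, which should rise roughly 30-fold on a Northern blot.

The reason for the medium effect is unsettled, and the evidence extends only to COL at up to 250 µM, so step 2 also checks whether it holds for your strain. If host-like conditions are essential, a stall in RPMI will probably take at least twice the LB dose. Your current cells may still be changing their transcription, so measure that before calling them unresponsive.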